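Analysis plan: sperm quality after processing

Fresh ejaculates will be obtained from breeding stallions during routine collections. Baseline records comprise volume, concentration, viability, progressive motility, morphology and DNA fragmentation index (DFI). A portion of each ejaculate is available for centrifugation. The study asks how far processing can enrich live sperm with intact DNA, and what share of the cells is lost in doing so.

The primary fraction will be the 20%/30% interface of an iodixanol gradient. Intact stallion sperm are mostly lighter than 30% iodixanol (1.163 g/ml), whereas dead and fragmented sperm tend to be denser. Both float on 40%, so a plain 20%/40% gradient would pool them and leave DFI almost unchanged. Loading within the 40% should pool them as well.

Gel-free semen will be diluted 1:1 in warm extender, then 1:1 in 60% stock, bringing the sample itself to 30%. Stock and isotonic buffer will be combined 2:1 for the 40% cushion and 1:2 for the 20% overlay. Each 15 ml tube will receive 2 ml of cushion, sample and overlay in turn, before centrifugation at 1,000 × g for 20 minutes at room temperature. The surface band, largely malformed sperm, will be removed first.

Every band will be compared with baseline on all quality measures, and damage should be greatest on the cushion. Recovery equals band volume times concentration, divided by sperm loaded. Losses of about half are expected, and more in heavily fragmented samples. Prior evidence is sparse, and no conclusions will be drawn about pregnancy rates, frozen semen or whole ejaculates.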